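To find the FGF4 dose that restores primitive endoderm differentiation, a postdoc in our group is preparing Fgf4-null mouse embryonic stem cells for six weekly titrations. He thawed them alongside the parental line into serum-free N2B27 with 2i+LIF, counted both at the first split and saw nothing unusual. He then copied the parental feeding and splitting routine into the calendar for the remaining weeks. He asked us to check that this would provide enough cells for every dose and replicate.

Most people would project that first count forward, reasoning that cells under a MEK inhibitor cannot miss FGF4. However, these mutants can slow severely during extended culture in serum-free 2i+LIF, and a few healthy days do not exclude it. His last titrations could run out of cells.

Our main recommendation is to move the mutant stock now to fibronectin and 2i+LIF containing 10% fetal bovine serum. At least one day before each titration, he should wash the cells he needs into serum-free 2i+LIF, because serum brings signals that could blur the dose response. Parental controls are best given the same serum history.

He should not rely on adding FGF4 to the stock instead. It rescues differentiation when the inhibitors are absent, but whether it rescues growth under MEK inhibition needs testing.

At each passage, he should divide harvested by seeded cells to obtain F and split no more thinly than 1:F. The slowdown is known from only one parental background, and counting a serum-free sister culture would show whether his clone shares it.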